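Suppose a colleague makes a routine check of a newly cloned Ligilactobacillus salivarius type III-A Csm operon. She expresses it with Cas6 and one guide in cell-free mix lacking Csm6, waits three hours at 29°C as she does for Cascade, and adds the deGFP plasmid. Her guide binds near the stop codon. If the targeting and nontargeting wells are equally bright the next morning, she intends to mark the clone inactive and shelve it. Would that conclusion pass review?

It would not, chiefly because of the borrowed waiting step. Advance expression can improve repression by type I-E Cascade, yet it can eliminate repression by this Csm complex in the absence of Csm6. Why it does so is unresolved, and it has not been established across guides or extracts. Even so, her plate could look just the same with a working clone.

She should repeat the assay with the effector, T7 polymerase and reporter plasmids present from the outset. Her lone late target is a second weakness. She needs several positions, including early ones without an anti-tag, a neighboring stretch that pairs with the crRNA's repeat-derived tag. Each blank-corrected endpoint should be divided by the blank-corrected nontargeting value.

If repression is still missing, she should set the two schedules side by side, using her best candidate and the nontargeting guide in triplicate from one lot of mix. A collapse in raw control fluorescence after waiting calls first for a shorter wait or fresh mix. She should leave the clone marked unresolved until both schedules, additional guides and a direct RNA cleavage assay have been tried.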